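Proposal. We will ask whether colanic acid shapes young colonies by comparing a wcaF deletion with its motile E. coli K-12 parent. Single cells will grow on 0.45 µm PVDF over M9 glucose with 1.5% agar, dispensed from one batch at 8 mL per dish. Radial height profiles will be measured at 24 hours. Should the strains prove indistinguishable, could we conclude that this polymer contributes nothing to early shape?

Review. Unequal nutrient supply would be the standard objection, but a single batch poured at a fixed volume answers it.

My concern is that the cells are assumed to stay put because of a substance they aren't touching. An intervening surface can restore freedom of movement, and uncontrolled movement adds scatter to any measurement of form. In this proposal the PVDF intervenes, and motile K-12 spreads unevenly across it, giving each colony its own skewed outline. A real difference in curvature could disappear in that variation. A null result would therefore be weak grounds for dismissing colanic acid.

Please revise on the basis that 1.5% agar does not stop flagellar movement on an overlying membrane. Make a ΔfliC parent, introduce the wcaF deletion into it, and compare those two strains. Keep flu and fimA, since colonies are reproducible without removing these adhesins, and their loss could itself alter shape. Verify axial symmetry in a 24-hour pilot, then overlay independent replicates and compare local slopes as well as height and diameter. If the strains still match, report no detectable effect in a background lacking flagella.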